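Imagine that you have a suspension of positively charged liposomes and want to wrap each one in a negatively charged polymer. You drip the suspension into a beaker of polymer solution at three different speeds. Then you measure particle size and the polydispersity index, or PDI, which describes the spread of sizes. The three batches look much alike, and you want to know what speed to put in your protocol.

Think about what the last drop meets. The beaker is by then full of vesicles that have picked up polymer and become negative. The newcomers are positive, so the two can stick together, even with plenty of free polymer around. That probably happens at every dripping speed, which is how three batches can agree and all be aggregated. Get everything in quickly, and the vesicles can switch sign together and repel each other.

So begin by measuring size, PDI and zeta potential before coating. Next, arrange for the liposomes to enter excess polymer. With Eudragit S100, you could put 5 mM lipid into an equal volume of 2.5 mg/mL polymer in 100 mM phosphate at pH 8, stirring at 1000 rpm for half an hour on ice.

Now divide your volume by your rate. A milliliter at 10 µL/s takes 100 seconds, whereas at 250 µL/s it takes four. When you scale up, aim to keep that time short, as long as your stirrer can cope.

Here is the step that matters most. Prepare replicates three ways: slowly, at around 250 µL/s, and in one swift squirt. Take the one that reliably gives the smallest size and PDI against your baseline. You may say that speed is irrelevant only when the squirt does no better either.

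If you still have aggregates, stir harder, dilute the liposomes or give them more charge. Then, with everything else fixed, move the polymer concentration in both directions. Starving the vesicles of polymer makes them clump, yet with some polymers extra material enlarges the particles.

Finally, look under the electron microscope, because clusters can survive a respectable PDI, and zeta potential merely confirms adsorption. Bear in mind that this explanation is an inference from narrow, bench-scale evidence. The best speed is not established, and you have to measure how much you gain.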